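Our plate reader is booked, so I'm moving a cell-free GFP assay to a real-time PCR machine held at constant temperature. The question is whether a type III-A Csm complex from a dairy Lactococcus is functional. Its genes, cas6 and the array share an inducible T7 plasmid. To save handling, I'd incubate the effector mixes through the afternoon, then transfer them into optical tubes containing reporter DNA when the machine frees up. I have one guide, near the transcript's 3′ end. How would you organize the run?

Wait until the machine is free, then thaw the mix and add all the DNA together. Your afternoon incubation amounts to pre-expression, which enhances silencing by type I-E Cascade but can eliminate detectable silencing by Csm. The cause is unsettled, and changing the detector does nothing to remove the risk.

First, expand the guide set. A functional complex may leave fluorescence unchanged at your 3′ site, so build several guides that pair near the 5′ end of the message. Reject sites with flanks complementary to the crRNA's repeat-derived tag, since such pairing prevents Cas10 activation. Build nontargeting and template-strand controls as well.

Next, program a 16-hour hold at 29°C with regular reads in the FAM channel. Check beforehand that your tubes give a reliable, unsaturated GFP signal at 5 µL.

On the evening of the run, make 12 µL per condition with 1 nM effector plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Transfer 5 µL into each of two tubes, include tubes of mix alone, and start immediately.

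Afterward, export raw fluorescence without PCR baseline correction. Relative expression at the final read is (targeting − mix alone)/(nontargeting − mix alone). The template-strand control should be about one. Collect three independent runs and apply Welch's t-test.

If no guide lowers the ratio, you still haven't shown that the complex is inactive. Move to additional early targets, and consider expressing a mature crRNA so that Cas6 isn't needed, although this may not help. If a guide does work, that alone neither separates RNA cleavage from DNA cleavage nor proves function in Lactococcus.

Both the timing and position advice rest on little evidence, and your system could differ. You can test the afternoon shortcut with a successful guide by running both schedules, each normalized to its own nontargeting tubes.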